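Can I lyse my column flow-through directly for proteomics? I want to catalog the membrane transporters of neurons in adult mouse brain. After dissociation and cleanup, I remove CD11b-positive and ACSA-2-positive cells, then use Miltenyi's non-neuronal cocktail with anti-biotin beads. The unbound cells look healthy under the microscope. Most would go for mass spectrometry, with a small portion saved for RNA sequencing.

Find out which cells you have before lysing them. That cocktail can deliver 90% neurons or more, but performance differs between labs, and endothelial cells or oligodendrocytes may pass through unlabeled. Brain endothelium is rich in transporters such as GLUT1, which your catalog would credit to neurons.

Test a trial preparation by RT-qPCR, comparing Pecam1, Cldn5 and Olig2 with Map2 and Tubb3. If the endothelial markers persist, put 10 µL of CD31 MicroBeads in with your 20 µL of anti-biotin beads, leave for 12 minutes at 2–8°C, and run the column normally. For oligodendrocytes, try an anti-O4 depletion before the cocktail. Check Kcnj8 and Rgs5 too, because CD31 beads do not target pericytes.

Support for the extra beads is limited and comes from RNA work. Verify them on a divided sample, looking for a higher Ct(Cldn5) − Ct(Map2) and less endothelial protein.

Count your cells as well, since protocols give anything from tens of thousands to several hundred thousand or more. Your RNA portion will need low-input libraries if it holds under about 100 ng.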